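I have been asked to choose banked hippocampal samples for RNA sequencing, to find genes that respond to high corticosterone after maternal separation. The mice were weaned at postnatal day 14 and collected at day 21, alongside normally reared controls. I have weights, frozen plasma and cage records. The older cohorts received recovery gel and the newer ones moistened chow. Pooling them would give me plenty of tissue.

I cannot assume these cohorts share a hormone rise. Chow can leave corticosterone and weight near normal, while low-protein, vitamin-free gel alone tends to raise the hormone and stunt growth. Pooling could mix underfed animals with animals that have no elevation at all.

Before sequencing, I will check the gel's composition, assay the plasma, compare litter means with each cohort's controls, and plot corticosterone against weight by diet and sex. If only gel cohorts show a rise, I will analyze them separately and report their genes as responding to combined separation and nutritional stress.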